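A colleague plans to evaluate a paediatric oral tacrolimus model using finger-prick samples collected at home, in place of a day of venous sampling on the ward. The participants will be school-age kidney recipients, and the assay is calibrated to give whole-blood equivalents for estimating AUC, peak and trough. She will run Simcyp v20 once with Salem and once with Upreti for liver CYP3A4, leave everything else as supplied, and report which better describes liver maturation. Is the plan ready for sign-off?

The phrase to notice is "as supplied". Salem arrives with a maturing intestinal curve, whereas Upreti arrives with gut CYP3A4 fixed at the adult level. Her runs would therefore differ in two organs, however the blood is collected. Default Upreti overpredicts oral tacrolimus AUC about twofold in paediatric kidney recipients, and she could not assign that misfit to the liver alone.

She should first copy the Upreti liver CYP3A4 ontogeny parameters into the gut. In recipients of about 3 to 18 who are not CYP3A5 high metabolisers, this removes most of the AUC bias. Peaks still average some 40% too high, and troughs end up about a fifth too low.

Labs do not all get the same result, so she should also run the flat gut with the Upreti liver unchanged, and compare both sets of AUCs, peaks and troughs with her finger-prick values across age.

I would approve the plan once it names one gut curve, chosen after that check, and uses it under both Salem and Upreti.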